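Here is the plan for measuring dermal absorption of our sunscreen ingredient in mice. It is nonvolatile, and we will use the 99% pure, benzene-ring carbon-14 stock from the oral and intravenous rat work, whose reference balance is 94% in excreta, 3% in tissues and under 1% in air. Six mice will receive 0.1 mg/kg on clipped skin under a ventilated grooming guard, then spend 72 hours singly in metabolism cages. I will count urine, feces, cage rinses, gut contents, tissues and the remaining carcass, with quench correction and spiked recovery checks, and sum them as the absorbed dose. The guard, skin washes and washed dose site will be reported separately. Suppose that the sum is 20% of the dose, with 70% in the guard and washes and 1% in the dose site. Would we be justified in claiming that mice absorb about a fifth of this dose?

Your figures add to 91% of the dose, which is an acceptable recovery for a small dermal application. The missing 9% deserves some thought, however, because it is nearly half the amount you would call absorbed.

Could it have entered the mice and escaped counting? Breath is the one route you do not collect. The figure of under 1% in air comes from another species dosed by other routes, and a nonvolatile parent can still yield carbon dioxide. A benzene-ring label looks safe on chemical grounds, but it has been found experimentally that this is not always so. Mice given a low dermal dose can exhale something like a quarter of the label they absorb, even when rats exhale almost none. The evidence is sparse and the cause unknown, so this supplies no correction factor. It does mean that your missing nine points cannot safely be assigned to handling losses. If all were exhaled, absorption would be 29%.

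Those results would therefore justify only saying that at least 20% was absorbed. Since the study has not begun, house the mice in sealed, flow-through glass chambers and draw the outgoing air through two isopropanol traps and then two 1 N sodium hydroxide traps, all on ice. Change them at 4, 8, 12, 24 and 48 hours and collect the last at 72, counting each separately to detect breakthrough. Add the trapped label to your absorbed sum before putting a fraction on it.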